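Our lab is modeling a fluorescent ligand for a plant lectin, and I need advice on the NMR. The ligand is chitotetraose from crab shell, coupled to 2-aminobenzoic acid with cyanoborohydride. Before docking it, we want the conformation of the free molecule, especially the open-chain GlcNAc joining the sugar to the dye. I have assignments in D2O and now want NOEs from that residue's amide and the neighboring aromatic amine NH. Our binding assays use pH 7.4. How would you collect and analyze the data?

Choose the NMR pH by a titration that reaches about 10, and then test whether the result carries back to your assay conditions.

The aromatic amine NH probably undergoes acid-catalyzed exchange even at pH 7.4, while an opened GlcNAc amide can last further into base than textbook rates imply. For this linker on hyaluronan, pH 9.4 is the starting recommendation. It is based on just one compound, and your sugar lacks hyaluronan's carboxylates, so your optimum could differ.

First, move the ligand into 95% H2O and 5% D2O. At the temperature planned for the NOESY, take proton spectra from pH 6 upward, using steps of about 0.25 between 8.5 and 10. Don't shorten the series by calculation. The exchange rates cross at pH = [pKw + log10(kA/kB)]/2, but misjudging both the amine's acid constant kA and the amide's base constant kB by a factor of ten can put you a full unit out.

Second, watch those two protons specifically, because the amides on intact rings are unreliable stand-ins. Each line gains roughly k/π hertz from exchange at rate k. Acquire the NOESY where the worse of the pair is clearest, and lower the temperature if it is faint.

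Third, assign proton and carbon shifts at that pH and at 6, adding 7.4 for your purposes. If they barely move, docking the structure is reasonable. Otherwise it may represent only the alkaline form, and you should gather whatever restraints survive lower down.

Fourth, compare shifts with plain chitotetraose, kept out of base to avoid epimerization and degradation. Unperturbed residues can take their established conformations. Describe the open chain with several conformers, fitted to its own NOEs and three-bond couplings.

Last, measure the NH temperature coefficients. A small magnitude for the amine points to hydrogen bonding with the ortho carboxylate. The 3- and 4-amino isomers cannot make that bond, so titrate again if you change dyes.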